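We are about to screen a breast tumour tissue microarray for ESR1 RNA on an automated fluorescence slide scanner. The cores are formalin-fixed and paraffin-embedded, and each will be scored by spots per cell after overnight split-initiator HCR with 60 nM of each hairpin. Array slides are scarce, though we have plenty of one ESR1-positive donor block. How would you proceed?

Spend some of that donor block on choosing a hairpin concentration. Left overnight on paraffin sections, 60 nM sometimes yields nonspecific spots, and automated scoring counts those toward a positive call. Prepare four consecutive sections: probed and unprobed at 60 nM, and probed and unprobed at 6 nM. Amplify all overnight, quench them alike and scan with one fixed profile. The unprobed pair measures signal that arises independently of your probes. Commit the array to 6 nM provided it retains the ESR1 spots and leaves background reduced or still low.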